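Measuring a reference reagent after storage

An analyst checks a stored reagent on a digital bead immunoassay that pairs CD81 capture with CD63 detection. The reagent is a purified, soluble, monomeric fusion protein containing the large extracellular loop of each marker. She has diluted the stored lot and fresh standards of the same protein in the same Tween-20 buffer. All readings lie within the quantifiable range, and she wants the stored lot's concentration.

When two markers share a vesicle membrane, concentrated Tween-20 can inflate their sandwich signal, probably by dividing that membrane into several detectable pieces. Such samples call for lengthy sonication as their negative control.

Here, both binding sites belong to one soluble molecule. There is no membrane to divide, and Tween-20 does not cut protein chains. The shared buffer also accounts for any detergent effect on the assay chemistry. The analyst should read the concentration from the standard curve, multiply by the dilution factor and report it as usual.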